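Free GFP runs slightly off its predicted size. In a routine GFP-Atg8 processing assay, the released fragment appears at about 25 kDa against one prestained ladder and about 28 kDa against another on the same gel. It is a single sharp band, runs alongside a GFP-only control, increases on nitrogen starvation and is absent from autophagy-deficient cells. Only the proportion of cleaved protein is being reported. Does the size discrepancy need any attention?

No, it needs no attention. GFP is about 27 kDa, and prestained ladders commonly disagree by a few kDa because the attached dyes alter how the marker proteins migrate. Running alongside GFP alone is better evidence of identity than either size estimate, and the starvation response and absence from autophagy-deficient cells settle it.

Report free GFP divided by the sum of free GFP and GFP-Atg8 in each lane, using an unsaturated exposure. For the figures, mark the same ladder throughout and simply label the band as free GFP.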